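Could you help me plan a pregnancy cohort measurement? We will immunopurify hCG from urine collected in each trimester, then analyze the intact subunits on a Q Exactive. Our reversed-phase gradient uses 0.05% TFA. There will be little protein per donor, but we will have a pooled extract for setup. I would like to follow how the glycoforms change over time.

Use the pool to check for TFA adducts, which split scarce signal. Minimum-energy All Ion Fragmentation (AIF) reduces the alpha adduct-to-parent ratio about tenfold for recombinant hCG on an Exactive Plus, but your extracts and instrument need testing. Halving or blending TFA leaves adducts, and in-source dissociation sometimes fails.

Holding column and source constant, compare AIF, in-source dissociation and neither. If adducts matter, adopt whichever gives the strongest, cleanest parents without sialic acid loss. If interference remains and resolution allows, test AIF with 0.05% difluoroacetic acid replacing TFA before running donors.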